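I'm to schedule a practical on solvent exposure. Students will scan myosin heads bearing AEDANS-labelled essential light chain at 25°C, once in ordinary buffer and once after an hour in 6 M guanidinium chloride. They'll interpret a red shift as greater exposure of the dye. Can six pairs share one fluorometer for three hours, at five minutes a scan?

We'll be reading exposure from colour while a complex falls apart. That can mislead when the freed subunit shelters the probe itself. In ordinary buffer this light chain can be bluer free than bound, which probably explains its blue step on heating.

But shelter takes structure, and 6 M guanidinium chloride unfolds the chain and keeps it dissolved. This is the textbook comparison of native with solvated, unfolded protein, and a red shift can be read as usual.

Each pair needs two samples and two matching blanks, so twenty minutes. I'll start all the incubations on arrival, run the native samples and their blanks during that hour, and scan the denatured set in the second, leaving the third for analysis.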